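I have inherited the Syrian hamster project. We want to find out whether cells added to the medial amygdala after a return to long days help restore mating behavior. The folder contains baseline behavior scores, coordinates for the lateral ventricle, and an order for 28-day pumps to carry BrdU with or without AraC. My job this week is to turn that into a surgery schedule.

Before booking anything, I need to ask where these cells divide. I don't know, and the target is lateral, so I will assume the pump misses them. In rats, ventricular infusion of either drug seems to act mainly on periventricular progenitors, even after a month. That evidence is thin and may not transfer to hamsters, but following the folder could leave me mistaking poor delivery for an absence of new cells.

Every hamster will therefore get daily intraperitoneal BrdU throughout treatment, at a dose I have checked for clear labeling and normal weight. Pumps will hold only AraC or vehicle.

That still leaves the inhibitor unproven, so a small validation group goes first. I will compute 1 − (mean AraC count ÷ mean vehicle count) separately for the amygdala and the anteroventral periventricular nucleus. Suppression in both clears the mating study to start. Suppression in neither sends me back to the pumps and dose. Suppression beside the ventricle alone means trying local infusion and validating it afresh. Until amygdala counts drop, normal mating would tell me nothing about those cells.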